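Someone profiling food bacteria by sequencing the gene gyrB would assume that reads from its relative, parE, belong in the bin. Yet some species yield mostly parE, so discarding those reads makes them look scarce.

Someone collecting marine bacteria would likewise trust a prefilter rated at twenty times their diameter. It can still remove a third or more, probably by trapping cells among its fibres. Both steps throw out the target along with the nuisance.

**Exercise.**

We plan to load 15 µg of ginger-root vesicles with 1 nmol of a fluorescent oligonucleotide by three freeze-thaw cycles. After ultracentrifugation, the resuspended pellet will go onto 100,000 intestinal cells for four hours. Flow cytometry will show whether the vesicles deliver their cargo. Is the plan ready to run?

**Solution.** The plan keeps one fraction without examining the other, and any target that separates with the waste goes uncounted. Here the spin is the filter, and loaded vesicles are the missing reads or cells. Their loss would make a working carrier look useless.

With about 15 µg of vesicles from cultured cells, one ultracentrifugation after loading can erase nearly all associated oligo signal, probably through poor recovery. Ginger vesicles may behave similarly. To find out, capture equivalent portions on aldehyde/sulfate latex beads before and after spinning, and compare their fluorescence.

Until recovery is verified, omit the spin. Load in 20 µL of DMEM and add everything to the cells in a final 250 µL. Unlike parE reads, the extra material includes real background, so give control wells 4 µM free oligo and subtract their fluorescence.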